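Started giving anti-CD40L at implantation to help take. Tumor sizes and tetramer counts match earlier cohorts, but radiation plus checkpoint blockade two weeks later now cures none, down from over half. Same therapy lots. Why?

The anti-CD40L is the likeliest cause. Cures by radiation plus checkpoint blockade can depend on the immune response to implantation itself. CD40L is how CD4 cells license dendritic cells, and blocking it then can prevent tumor-specific CD8 cells from becoming CD103-positive resident cells, which this therapy probably relies on. CD8 cells can still expand and bind tetramer. Matching counts and tumor sizes therefore don't show that the immune response is intact, and this defect can outlast the antibody.

The second possibility is that the antibody is still active at treatment. MR1, the usual clone, can persist for weeks after typical doses, so it could be blocking the new priming that radiation provokes. Less likely, something else changed at the same time, such as cell passage, mycoplasma status, mouse source or delivered radiation dose.

To separate these, run one cohort from the same cell preparation with three arms: isotype at implantation, anti-CD40L at implantation, and anti-CD40L starting only the day before therapy. Treat eight to ten per arm at matched sizes, and keep a few untreated controls. If cures return with isotype, the antibody is responsible. If late dosing spares cures, the damage happens during early priming. If it also abolishes them, residual antibody could be enough, although both mechanisms may contribute. If the isotype arm fails too, thaw earlier cells and check the mice and dosimetry.

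For a quicker clue, take tumors and draining nodes from three or four extra mice per early arm on day 14. Look first for loss of CD103 on the tumor's tetramer-positive cells, which would support a residency defect in your model. Also compare TCF1, PD-1, TIM-3 and granzyme B in tetramer-positive cells, along with peptide-induced interferon gamma and Treg frequency. Save serum to measure residual antibody.

In practice, I'd drop the anti-CD40L, since your earlier cohorts already gave you a working model. Don't substitute anti-CD8 or FTY720 at implantation, as either can also prevent cures on a schedule like yours. To improve take, use two to five times more cells or 50% Matrigel, or implant about 30% extra mice and enroll by size. If rejection of a foreign antigen is the obstacle, a host tolerant to it is an option, but recheck your baseline cure rate after any such change.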